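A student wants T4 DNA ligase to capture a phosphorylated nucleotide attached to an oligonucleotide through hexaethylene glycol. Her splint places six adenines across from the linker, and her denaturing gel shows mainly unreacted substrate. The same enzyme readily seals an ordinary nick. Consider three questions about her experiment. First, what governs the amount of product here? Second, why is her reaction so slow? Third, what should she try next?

1. Yield depends on whether the unpaired splint bases fit within the tether's reach or can loop out. Hexaethylene glycol typically spans about 19 Å.

2. Six stacked adenines span about 29 Å and resist looping, so they probably hold the junction out of reach. An ordinary nick has no such constraint.

3. She should use two thymidines, which span about 19 Å. If six bases are unavoidable, thymidines should give tens of times more product than adenines. The mechanism is inferred, so she should compare the splints side by side.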